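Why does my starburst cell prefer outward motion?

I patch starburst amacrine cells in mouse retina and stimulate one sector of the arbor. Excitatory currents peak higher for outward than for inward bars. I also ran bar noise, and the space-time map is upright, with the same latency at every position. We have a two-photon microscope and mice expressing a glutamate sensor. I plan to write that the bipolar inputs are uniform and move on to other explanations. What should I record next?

**Best answer:** Map the individual inputs in both space and time, and make that your main experiment. An upright map argues against a kinetic gradient, but inputs with identical kinetics can generate nearly as much selectivity by differing in size, orientation or surround. Each bar drives many overlapping inputs, so their sum hides those differences, even under voltage clamp.

1. Confirm the preferred direction and image glutamate release along it. Use small regions, since merged terminals look falsely wide.
2. Show independent black or white bars, about 20 µm wide, perpendicular to that axis. Choose an update interval of 20–200 ms from pilot responses, and continue until both halves of the data agree. Add other orientations to separate size from elongation.
3. Average each input's responses after bar onset at each position in 20 ms bins. Read kinetics at the center, width at half maximum from the profile at peak time, and surround strength, extent and timing from the flanks.
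4. Regress each property on position, accounting for cell and animal.
5. Compare with full-field flashes and moving bars. From entry to exit of preferred motion, a kinetic mechanism runs from slow to fast. A size mechanism runs from small to large, with matching flash kinetics but lengthening motion responses. An orientation mechanism turns long axes from perpendicular to parallel. Surround gradients can run either way.
6. Sum the fitted inputs and predict held-out motion responses at several speeds. Calculate ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from preferred. Equalize one property at a time and see how much selectivity goes.

This imaging cannot exclude inhibition, and inputs that are themselves tuned need testing with motion. The spatial mechanisms come from optimized models, so their prevalence and visibility in noisy images are uncertain. Step 6 checks whether they explain your cell.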